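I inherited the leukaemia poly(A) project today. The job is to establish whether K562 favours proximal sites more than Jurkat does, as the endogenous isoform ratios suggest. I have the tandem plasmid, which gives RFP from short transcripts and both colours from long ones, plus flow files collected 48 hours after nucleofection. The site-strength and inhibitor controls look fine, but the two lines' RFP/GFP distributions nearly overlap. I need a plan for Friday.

I can't trust that overlap yet. Unintegrated reporters can flatten real differences between lines, and those controls only establish performance within each line.

I'll insert the same cassette with piggyBac, grow three independent pools of each line, and select for a fortnight while free plasmid disappears. Then I'll compare median log2(RFP/GFP) in RFP-positive cells, minus each line's integrated distal-only control.

If delivery hid the difference, K562 should now score higher. The evidence for this fix is slim, so our endogenous ratios remain my check on the answer.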